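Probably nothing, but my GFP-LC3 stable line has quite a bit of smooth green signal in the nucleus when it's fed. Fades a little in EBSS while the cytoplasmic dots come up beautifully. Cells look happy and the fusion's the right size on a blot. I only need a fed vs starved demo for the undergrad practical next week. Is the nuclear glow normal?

Yes, that's normal. Unlipidated GFP-LC3 is soluble and small enough to enter the nucleus, where it often looks brighter than in the cytoplasm. During starvation, some leaves the nucleus and is recruited to autophagosomes, which fits the fading you see. With healthy cells, a fusion of the right size and a clear response, your line is ready to use.

For the practical:

- Seed cells to be about 60 to 70% confluent, and give the fed controls fresh complete medium a couple of hours beforehand to keep their background low.
- Wash two or three times with warm EBSS, then starve for the time that already works for you, typically two hours.
- Prepare backup coverslips this week. Fix in 4% paraformaldehyde for 15 minutes, mount, and store them in the dark at 4°C.
- Use the same exposure for both conditions, and have students count cytoplasmic dots in about 20 cells each.

Tell the students to expect green nuclei, so that they compare dots rather than overall brightness. The glow also makes it easier for beginners to find and count the cells.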